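When does a total measure the thing it is named after? Manganese "uptake", calculated from what a hydroponic solution loses, can be double what the plants contain. The remainder goes somewhere uncertain, perhaps into precipitates, but the arithmetic assigns it to the crop.

"Grafted polymer", measured by infrared in cellulose, can likewise include insoluble particles that were merely enclosed during precipitation. Washing leaves them there, and the instrument reads them as product. Both figures are swollen by an unlisted contributor.

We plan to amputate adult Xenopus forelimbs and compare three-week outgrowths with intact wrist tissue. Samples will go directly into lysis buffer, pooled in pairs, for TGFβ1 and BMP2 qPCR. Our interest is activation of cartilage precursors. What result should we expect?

Lysis erases the origin of each transcript, so other sources can inflate the one under study. Precursor expression corresponds to true uptake or grafting, and enclosed blood to the surplus. Any enrichment could therefore overstate activation.

Nucleated erythrocytes can express both genes and accumulate in adult newt blastemas. Frog red cells are also nucleated, but the newt findings vary between labs and may not transfer. Check as follows.

1. Assay whole blood beside both tissues.
2. If it is positive, purify erythrocytes, inspect their purity, and retest with and without reverse transcriptase.
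3. Hybridize three-week sections, marking red cells and vessel walls and controlling for autofluorescence.
4. Until the source is located, report any increase as whole-tissue enrichment, possibly involving erythrocytes.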